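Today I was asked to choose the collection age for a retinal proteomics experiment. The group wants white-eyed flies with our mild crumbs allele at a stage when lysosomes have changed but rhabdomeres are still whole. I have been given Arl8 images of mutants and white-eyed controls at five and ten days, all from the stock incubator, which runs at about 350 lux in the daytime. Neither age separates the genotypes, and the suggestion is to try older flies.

I will first age new flies under 12-hour days of 2,100–2,500 lux at the vials, with completely dark nights. The Arl8 change requires light, so these images may have missed it, and I cannot choose an age from them. That cycle should give larger, brighter compartments by day five and leave the retina whole through day ten. Constant illumination would make controls cluster too. Since the settings rest on one laboratory's allele, I will book day five only after seeing Arl8 rows in controls, enlarged mutant spots and intact phalloidin-stained rhabdomeres.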